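Dear student,

Whatever we add to living cells to measure a process may also drive it, so that even our controls are treated samples. Neuroscientists meet this when they express slow calcium indicators strongly in the mouse dentate gyrus. The indicator makes the neurons it monitors more excitable, possibly by buffering calcium, and seizures can follow. Comparing animals that all carry it won't isolate that effect.

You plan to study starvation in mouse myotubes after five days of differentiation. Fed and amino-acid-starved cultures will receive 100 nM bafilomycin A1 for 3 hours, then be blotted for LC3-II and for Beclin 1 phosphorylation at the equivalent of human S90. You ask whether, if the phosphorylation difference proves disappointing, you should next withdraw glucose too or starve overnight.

Your bafilomycin is in the indicator's position, and your fed myotubes resemble the supposedly normal mice. If the drug excites the signal, your reference will already be high. Harsher starvation wouldn't repair that, and you might decide wrongly that muscle responds poorly.

In human cancer lines, this very exposure induces S90 phosphorylation in fed cells. N-acetylcysteine prevents it, so oxidants are probably responsible, though the evidence is thin. I only suspect the same of myotubes.

The imagers must keep some indicator, but you can measure phosphorylation with no drug at all. Keep your starvation conditions, and run both media with and without bafilomycin. Normalise to total Beclin 1, and see whether the drug raises the fed value. If so, try a 1-hour pretreatment with 5 mM N-acetylcysteine in separate fed wells, which should remove an oxidative rise. Either way, judge starvation signalling from the two drug-free lanes.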